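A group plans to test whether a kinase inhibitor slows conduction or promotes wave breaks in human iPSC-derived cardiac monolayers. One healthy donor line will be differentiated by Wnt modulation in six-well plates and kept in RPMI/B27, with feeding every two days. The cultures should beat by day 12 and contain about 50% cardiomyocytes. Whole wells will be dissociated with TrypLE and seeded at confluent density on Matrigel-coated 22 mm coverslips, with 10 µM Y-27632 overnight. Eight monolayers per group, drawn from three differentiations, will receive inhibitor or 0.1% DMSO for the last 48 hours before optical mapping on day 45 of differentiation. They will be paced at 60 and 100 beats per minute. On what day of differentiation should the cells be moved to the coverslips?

The obvious choice is about day 38, leaving five days for recoupling before treatment on day 43. Late replating often works for purified cardiomyocytes, but these cultures will be only half myocytes, and a flat sheet of that composition has few continuous conducting paths to spare.

By day 38, the myocytes will be larger, firmly joined and embedded in weeks of matrix that TrypLE digests poorly. Dissociation could leave clumps and preferentially kill myocytes, so a confluent, beating coverslip might still consist of weakly connected islands. Y-27632 helps survival but does not ensure coupling. Around day 15, the cells separate more easily and have four weeks to rebuild their junctions.

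The DMSO group would share any replating damage, but that does not make it harmless. A marginal sheet could conduct adequately in vehicle yet break up after a small drug effect that well-coupled tissue would tolerate. Alternatively, frequent breaks in both groups could conceal a real effect.

The strongest objection to early transfer is that nonmyocytes could overgrow the coverslips. Serum-free RPMI/B27 limits this without eliminating it, and those cells would also proliferate in the original wells. Growth around an established myocyte network seems less disruptive than remixing everything shortly before mapping. Detachment during a month on glass is another risk, although a visible one. Transfer before day 12 would sacrifice the chance to confirm beating first.

On balance, the cells should be moved on day 15 in all three differentiations. This is expected to give more uniform conduction and fewer background wave breaks, with moderate confidence in early transfer and less in the exact day. Before the full experiment, a few untreated coverslips should be carried to day 45 to confirm attachment and continuous, one-to-one propagation at both pacing rates.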